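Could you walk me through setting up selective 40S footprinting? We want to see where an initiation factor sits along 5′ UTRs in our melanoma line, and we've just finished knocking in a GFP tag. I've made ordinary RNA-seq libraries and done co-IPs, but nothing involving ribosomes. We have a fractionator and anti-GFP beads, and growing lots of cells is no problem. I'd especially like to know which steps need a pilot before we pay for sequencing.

I'd follow the human selective 40S footprinting protocol from the Teleman lab (Bohlen and colleagues, 2020), piloting steps 1 to 4.

1. Confirm that the tagged line has normal polysome profiles and that the fusion protein sediments with 40S.
2. Crosslink subconfluent cells, starting around 0.025% formaldehyde plus 0.5 mM DSP for 15 minutes at room temperature, then quench with glycine. Compare a few formaldehyde concentrations and choose the lowest that retains your factor on 40S.
3. Titrate RNase I over roughly a tenfold range. You want collapsed polysomes with a preserved 40S peak. Separate on sucrose gradients and collect the 40S fractions.
4. Save about 10% for total 40S footprints and immunoprecipitate the rest, with untagged cells as the control. Blot for your factor and a small subunit protein. Start with five to ten 15 cm dishes and scale from the RNA yield.
5. Reverse crosslinks, extract with hot acid phenol and gel purify roughly 20 to 80 nt, since a standard 30 nt cut loses many initiation footprints.
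6. Deplete rRNA, repair ends with T4 PNK and use a low-input small RNA library kit, ideally with UMIs. Practice on total 40S material first.

Sequence shallowly to check usable read fraction, 5′ UTR enrichment and a start codon peak. Then commit to two or three replicates, comparing each selected library with its matched total 40S library to see where the factor joins or leaves.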